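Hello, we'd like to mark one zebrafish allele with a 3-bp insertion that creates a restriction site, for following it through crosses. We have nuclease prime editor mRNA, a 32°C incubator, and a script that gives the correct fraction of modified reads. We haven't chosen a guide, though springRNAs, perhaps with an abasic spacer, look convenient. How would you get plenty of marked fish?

Hello, your script measures success against a baseline that each guide sets for itself. If the conditions pull such a baseline down, the score misrepresents whatever you meant to measure. Bat researchers meet this when they define torpor relative to skin temperature before flight: in cold places that reference sinks too, and torpid hours pass as normal.

Your sinking reference is the count of modified reads. The spacer cuts down alleles with copied scaffold, so the correct fraction can roughly double with little change in the number bearing your intended edit. You could end up choosing a weak guide with great confidence.

In zebrafish embryos, those suppressed alleles don't detectably become exact ones. Why cultured human cells benefit more is unknown. What does give several times more exact insertions, at the few loci examined, is a pegRNA with a short homology arm. Follow the scaffold with a homology template of about 13 nt, the insert's reverse complement, and a primer-binding site of 10–13 nt. Order it end-protected, sequence about ten embryos one by one, and change the script to divide exact reads by all reads.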